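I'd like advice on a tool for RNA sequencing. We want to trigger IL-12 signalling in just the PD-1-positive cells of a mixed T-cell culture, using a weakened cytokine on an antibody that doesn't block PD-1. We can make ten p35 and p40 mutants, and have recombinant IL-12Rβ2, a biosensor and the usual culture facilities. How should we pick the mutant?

Checkpoint blockade could confound the transcripts, but your nonblocking antibody takes care of that. Think instead about having only one piece of the receptor to hand. Binding often draws on several components, and an assay missing one underreports it. Some membrane proteins, for instance, seem unable to grasp a partner on adjacent cells until that partner is also supplied in their own membrane.

Your biosensor would favour p35 mutants that may still attach to T cells, probably through IL-12Rβ1. These can gain almost nothing from targeting, leaving you without selective stimulation.

Pick by loss of binding to cells that have both chains. Stain them with tagged, unfused mutants and wild type at 10 pM to 1 µM, subtracting receptor-negative background. Take a poor binder that signals at high doses, most likely a p40 mutant. Before sequencing, check that its fusion raises phospho-STAT4 above a control fusion only in PD-1-positive cells.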